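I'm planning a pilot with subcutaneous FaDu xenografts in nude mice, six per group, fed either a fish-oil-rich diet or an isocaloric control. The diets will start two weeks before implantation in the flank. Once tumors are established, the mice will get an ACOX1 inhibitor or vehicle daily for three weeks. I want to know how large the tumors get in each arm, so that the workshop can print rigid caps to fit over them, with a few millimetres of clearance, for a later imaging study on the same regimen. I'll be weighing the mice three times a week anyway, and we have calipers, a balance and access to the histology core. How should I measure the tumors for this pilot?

The measurements have to tell a workshop what will fit inside a rigid cap. The usual caliper length and width, converted to volume by assuming that height equals width, would serve for comparing growth. A cap, though, needs an actual footprint and a height above the skin.

How large are the errors against a few millimetres of clearance? Calipers are repeatable to roughly half a millimetre or a millimetre. They include the skin, which the cap must cover anyway, and any dietary difference in subcutaneous fat should be a fraction of a millimetre. Necrosis or swelling could mislead me about viable tumor, but both occupy real space, so histology would add nothing to the fit. Excised weight is more precise, but loses the shape on the animal.

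Height is the dimension I would not infer. A tumor 12 mm wide might stand only 6 to 8 mm proud of the flank, a discrepancy as large as the clearance. Measuring it directly takes seconds.

Growth is the other sizeable term. If volume doubles in four to six days, each dimension grows about 4 to 6% daily, so a 12 mm tumor gains one to two millimetres between weighings. That schedule is sufficient, provided the final day is included. Variation between mice matters more than instrument error: a twofold volume difference is about 26% in diameter, or 3 to 4 mm near the end. Six mice give only a rough upper limit, so caps built around the mean would probably pinch some tumors.

I would use calipers to record length, width and height in millimetres at each weighing and on the last day, then give the workshop each arm's largest dimensions, with clearance added. I would keep one operator using light pressure, and include the last measurements of any mouse removed early at a humane endpoint so that fast growers are represented. I am confident that this is accurate enough for the caps.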